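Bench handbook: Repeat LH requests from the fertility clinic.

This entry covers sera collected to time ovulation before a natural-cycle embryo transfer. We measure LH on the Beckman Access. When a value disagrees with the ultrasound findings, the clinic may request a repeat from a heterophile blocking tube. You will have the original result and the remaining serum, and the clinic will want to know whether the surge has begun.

1. Keep some serum untreated, because the tube itself can inflate Access LH. Most specimens hardly move, but a sizable minority climb to between two and about forty times baseline, which could mimic a surge.
2. Run both portions here and on Roche Cobas, because Roche LH generally holds steady after treatment.
3. Withhold any increase seen only on the Access, since it probably came from the tube.
4. Treat several interference-free controls too. The frequency in fertility patients is not established, and one control can miss an erratic effect.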